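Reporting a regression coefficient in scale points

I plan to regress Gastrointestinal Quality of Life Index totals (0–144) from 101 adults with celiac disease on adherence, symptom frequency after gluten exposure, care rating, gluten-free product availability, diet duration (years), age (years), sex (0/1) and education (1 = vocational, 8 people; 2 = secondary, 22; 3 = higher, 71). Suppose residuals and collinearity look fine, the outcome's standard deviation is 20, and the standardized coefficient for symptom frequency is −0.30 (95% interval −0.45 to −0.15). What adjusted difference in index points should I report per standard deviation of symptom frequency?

Converting a standardized coefficient back to points relies on a linear model for a roughly continuous outcome, with the coefficient scaled by the standard deviations of both predictor and outcome. A 36-item total suits that well. A pile-up near the ceiling of 144 could make a single slope misleading, but your satisfactory residuals argue against that.

Education is the less natural fit, because coding it 1, 2, 3 assumes equal steps between levels. For that to distort the symptom coefficient, the departure from equal steps would have to be substantially related to both quality of life and symptom frequency after adjustment. With three levels, the linear term omits only one contrast, and that depends heavily on the eight vocationally educated respondents. It could change what you say about education itself, but I'd expect it to move the symptom estimate by only a fraction of a point, against an interval six points wide. Refitting with two indicator variables would confirm that easily.

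Multiply the coefficient and its limits by the outcome's standard deviation of 20. Report that each one-standard-deviation increase in symptom frequency was associated with a 6-point lower Gastrointestinal Quality of Life Index total (adjusted difference −6.0, 95% interval −9.0 to −3.0), holding adherence, care rating, product availability, diet duration, age, sex and education constant. Give the standard deviation of symptom frequency in its original units too, so readers can see what that step represents.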